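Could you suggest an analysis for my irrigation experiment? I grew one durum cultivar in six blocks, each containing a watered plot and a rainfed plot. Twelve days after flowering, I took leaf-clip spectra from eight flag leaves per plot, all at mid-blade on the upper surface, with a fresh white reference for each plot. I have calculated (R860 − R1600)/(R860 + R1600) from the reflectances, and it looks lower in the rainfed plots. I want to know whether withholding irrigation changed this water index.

The standard analysis compares the index between treatments directly, and it goes wrong when the scans mix leaf faces. The underside of a wheat flag leaf reflects more near-infrared light and less around 1600 nm, probably because of structure or composition, so it reads wetter at the same water content. You took every spectrum from the upper surface, however. A switch of face cannot have produced your contrast, and the standard analysis is right for your question.

1. Inspect the spectra for light leaks, incomplete coverage of the aperture and faulty white references. Apply the same exclusion rules to both treatments.
2. Keep the index you have chosen. Indices using 1600 nm generally detect water regime well on a fixed face, so you have no need to rescan or fit a leaf optical model.
3. Average the eight leaves within each plot. This matters most here, because irrigation was applied to plots, and treating individual leaves as independent replicates would overstate your precision.
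4. Subtract the rainfed mean from the watered mean in each block. Plot the six differences to see whether they broadly agree or one block dominates.
5. Run a paired t-test. If d is the mean difference and s is the standard deviation of the differences, then t = d/(s/√6), with five degrees of freedom. The 95% confidence interval is d ± 2.571 × s/√6.
6. Report both treatment means, their difference and its interval. State the growth stage, the position along the blade and the surface scanned, so that others can match your procedure.

If the interval lies above zero, conclude that withholding irrigation lowered the index, which is consistent with less water per unit leaf area. If it includes zero, report that you could not establish a change, and use its limits to show how large an effect remains plausible.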